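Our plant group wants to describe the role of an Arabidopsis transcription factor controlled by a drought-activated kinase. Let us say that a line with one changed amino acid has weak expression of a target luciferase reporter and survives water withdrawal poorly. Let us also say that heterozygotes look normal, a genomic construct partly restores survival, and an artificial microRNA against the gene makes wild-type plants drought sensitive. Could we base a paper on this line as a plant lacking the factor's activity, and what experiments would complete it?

The usual approach is to accept recessiveness, complementation and a matching knockdown phenotype as proof of lost activity, but a protein that actively represses its targets can satisfy all three. The worm variant ATF-7 P58S does so. Poor survival is especially weak evidence, since removing a factor and making it a persistent repressor can both be harmful. Whether your plant protein behaves this way is something to check, as follows.

First, and most importantly, put the artificial microRNA into the missense line. Compare it with the same construct in wild type and with empty vector in both backgrounds, using several independent transformants. Measure luciferase and drought survival separately. If reducing the mutant product raises the reporter, that product is causing the defect. Survival need not return to normal. If neither readout changes, confirm that the transcript has actually fallen.

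Second, obtain two independent nulls, for example by gene editing. Grow missense homozygotes, missense/null plants and null homozygotes together under matched watering. Include wild type and each allele over wild type. A simple loss of activity should be no more severe than the null. Wait for the knockdown result before considering a suppressor screen as a source of nulls.

Third, measure endogenous targets in nulls and wild type, both well watered and during drying. Failure to induce them shows a positive role. Normal expression in watered nulls does not rule out repression.

Fourth, cross a factor null to a kinase null. If basal expression is low without the kinase and recovers when the factor is removed too, you have evidence of repression. Confirm it by reintroducing the wild-type factor and checking that expression drops.

Describe the line as a loss of function if verified knockdown leaves it unreverted and it is no worse than the nulls. Until then, call it a missense allele and base claims about normal function on null plants.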